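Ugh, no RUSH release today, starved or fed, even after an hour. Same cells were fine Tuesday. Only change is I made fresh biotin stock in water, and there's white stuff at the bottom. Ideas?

The white stuff is almost certainly undissolved biotin, so your cells probably got far less than you intended. Free biotin only dissolves to about 0.2 mg/mL in water, a little under 1 mM, which is well below most stock concentrations.

Remake it at 40 mM in DMSO (9.8 mg/mL), warming and vortexing until completely clear, and freeze aliquots at -20 °C. Dilute 1:1000 for 40 µM final. If you want to avoid DMSO, suspend the powder in water and add NaOH dropwise until it just dissolves, aiming for pH 7 to 8, then filter sterilise. Don't filter the current stock, as that only removes the biotin.

To confirm it and rescue today:

1. Add the new stock to a dish of fed cells, with Tuesday's stock on a second dish if you have any left. Most standard cargoes show clear Golgi signal within 15 to 30 minutes. Today's failed dishes will do for this test, but don't use them for kinetics because they have had a partial dose.
2. If you have no DMSO handy, dissolve 1 mg of biotin in 50 mL of warm medium. That gives about 80 µM, ready to add to an equal volume in the dish.
3. If the old stock works but the clear new one doesn't, check the weighing and the bottle label, particularly that it is plain D-biotin.
4. If neither works, check that the medium on the stage is really at 37 °C, and wash out any avidin you use to suppress leakage, since it soaks up biotin. If both are fine, try a fresh transfection or a new vial of cells.

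For the real repeat, premix the biotin into warm medium matched to each condition, so that it spreads quickly and you don't refeed the starved cells. With both groups failing together right after a stock change, I'd expect properly dissolved biotin to be all you need.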